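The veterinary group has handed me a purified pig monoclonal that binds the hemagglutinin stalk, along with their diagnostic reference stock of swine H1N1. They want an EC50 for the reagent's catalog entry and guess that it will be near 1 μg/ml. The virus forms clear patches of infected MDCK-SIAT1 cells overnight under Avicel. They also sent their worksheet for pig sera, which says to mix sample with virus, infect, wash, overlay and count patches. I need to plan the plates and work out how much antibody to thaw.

I should think about what makes a patch before copying that worksheet. Virus has to enter a cell and then reach its neighbors. Serum antibodies that block attachment can act in the inoculum, but a stalk antibody may act largely afterward, perhaps by binding new hemagglutinin on infected cells. Washing it off could put an EC50 in the catalog that is several times to more than ten times too high. Most of what I thaw therefore belongs in the overlay.

That mechanism is inferred, and the evidence does not extend to this antibody or swine strain. My first run will have three arms, each in triplicate. The continuous arm gets antibody during preincubation, adsorption and overlay. The overlay-only arm gets it after adsorption. The washout arm follows the serum worksheet.

Eight threefold dilutions from 50 to about 0.023 μg/ml will bracket their guess, and I will extend the washout arm to 100 μg/ml. At 0.5 ml per well, the two antibody-containing overlays need about 225 μg altogether, plus extra for inocula and pipetting losses.

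I will infect confluent 24-well monolayers for an hour at 37°C, targeting 30 to 60 foci in untreated wells. Then I will exchange the inoculum for 0.5% Avicel, with antibody at full final strength in the continuous and overlay-only arms. Nucleoprotein staining follows 16 to 20 hours later. I am deciding now that a focus means at least five infected cells, so that an infection stalled at one cell registers as inhibited.

Percent inhibition is 100 × (1 − treated foci / untreated foci). Fitting it against log concentration gives three EC50s, each of which I will divide by the continuous one. If overlay-only is indistinguishable from one, future runs can skip premixing. If washout is far above one, the antibody is needed during replication. The catalog will list the continuous value with its timing and focus definition.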